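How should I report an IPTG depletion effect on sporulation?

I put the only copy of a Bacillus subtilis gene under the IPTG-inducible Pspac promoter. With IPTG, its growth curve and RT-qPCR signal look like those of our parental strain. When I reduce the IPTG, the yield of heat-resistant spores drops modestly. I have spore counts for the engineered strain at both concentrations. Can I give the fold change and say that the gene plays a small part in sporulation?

Best answer: "A small part" could be badly wrong, because your induced cells may already be partial mutants. Pspac does not reproduce the timing or regulation of the original promoter. A normal growth curve and RNA measurement cannot tell you whether the cells make a normal number of spores. If most of that ability disappeared during construction, lowering IPTG has little left to remove.

Above all, you need spore counts from the parent. I would do this:

1. Integrate the gene, with its native promoter and terminator, at a neutral site in your Pspac strain.
2. Sporulate this add-back, the parent and the Pspac strain in parallel at both IPTG levels, using several independent cultures. If the gene is essential, pick a low level that reduces its RNA but mostly preserves growth.
3. Call the parent's yield W and the Pspac strain's yield U, both at high IPTG. Call the depleted yield R. If IPTG affects the parent, divide R by the parent's low-to-high IPTG ratio.
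4. Give U/W for the starting defect, R/U for depletion and R/W = (U/W) × (R/U) for the total.
5. Repeat with a separately isolated transformant. Challenging induced cells with heat can also uncover hidden impairment.

Look at U/W before anything else. A confidence interval lying close enough to 1 to exclude a difference you care about justifies your fold change. A low value that the add-back corrects implicates the gene, however little depletion does. If it is not corrected, check for another mutation, a defective add-back or a construct effect, such as altered expression of downstream genes.

I can't say how likely your strain is to have this problem, and even the total may be milder than a null. Until you have counted the parent's spores, claim only that lowering IPTG changes this strain's yield by R/U.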